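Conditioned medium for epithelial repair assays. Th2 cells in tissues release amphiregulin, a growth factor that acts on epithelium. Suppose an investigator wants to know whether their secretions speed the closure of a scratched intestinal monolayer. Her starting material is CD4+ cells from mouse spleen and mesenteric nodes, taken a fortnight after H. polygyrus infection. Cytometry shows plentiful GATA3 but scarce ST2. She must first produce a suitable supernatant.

Conventional Th2 polarization with anti-CD3/CD28, IL-4 and anti-IFN-γ produces cells that make almost no amphiregulin, so a negative repair assay would say little about tissue Th2 cells. The activating antibodies are chiefly responsible. In previously primed cells they suppress ST2+ development, and supplementary IL-33 restores little.

Omit all three components. Dispense total CD4+ cells into uncoated 12-well plates, 1.2 mL per well at 0.5 million/mL, in RPMI 1640 supplemented with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Supply 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 from the outset, and collect the medium five days later.

Before using it, count GATA3+ST2+FOXP3− cells and measure secreted amphiregulin alongside IL-2-only and anti-CD3/CD28 cultures. Intracellular staining is less decisive. After PMA/ionomycin, about half of the IL-4-expressing cells kept in IL-2 alone stain positive, although those cultures secrete essentially none.

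In the scratch assay, include cell-free medium containing the same cytokines. Because the cultures are mixed, attributing faster closure specifically to ST2+ cells requires enriching them.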